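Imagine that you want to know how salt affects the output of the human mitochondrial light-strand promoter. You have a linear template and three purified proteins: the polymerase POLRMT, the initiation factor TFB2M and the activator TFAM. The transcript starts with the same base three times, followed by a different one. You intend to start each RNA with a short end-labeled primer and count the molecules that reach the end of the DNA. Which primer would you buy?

The customary purchase is a dinucleotide, and at this promoter it slips. Offer these proteins that primer with only the repeated nucleotide, and they add extra copies. Offer only the fourth-position nucleotide, and they make a dead-end trimer corresponding to positions +2 to +4. You might think that ending a primer on the different base would anchor it, but you would be buying that very trimer, and it primes poorly.

Now consider the one that looks most slippery, the three identical bases matching +1 to +3. Under those same single-nucleotide conditions, it primes efficiently and specifically. Whether the dinucleotide's side products persist when all four nucleotides are available remains unsettled.

For your salt series, use 10 µM primer carrying a 5′ phosphorus-32 phosphate, with all four nucleotides at 500 µM. Stop within the linear phase, after 5–15 minutes at 32°C, and keep the leftover primer on your denaturing gel. The full-length band's share of the lane's counts, multiplied by 10 µM, is your primed yield. So buy the +1 to +3 trimer.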